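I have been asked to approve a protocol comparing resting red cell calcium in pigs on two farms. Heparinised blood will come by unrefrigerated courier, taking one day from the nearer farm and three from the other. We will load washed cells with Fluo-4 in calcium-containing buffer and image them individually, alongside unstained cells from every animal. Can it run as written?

Most people would ask about autofluorescence, but each animal's unstained cells let us account for that.

What holds my attention is the stretch between sampling and reading, with nothing to arrest change. Reactive material moves toward its later forms, and the longer it is left, the less of the original remains. Drug analysts face this when a fragile metabolite goes missing during prolonged plasma preparation, probably by breaking down into another expected one, so the altered profile still looks believable.

My believable result would be higher calcium at the distant farm. Warm human red cells burn through their glucose and can become leaky to calcium, probably as ATP and membranes give way. Pig red cells use glucose poorly, so I can't assume the same course or the same protection from added sugar. Still, two extra days could masquerade as a difference in husbandry.

I'll hold approval for a pilot of citrate-phosphate-dextrose-adenine (CPDA) at 4°C. In human blood, conserving fuel and membranes seems to beat maintaining plasma calcium and pump activity. Chelators make little difference to fresh readings, and cold or CPDA can each preserve them for 72 hours, while warm EDTA offers no rescue. Not every lab finds this. I'll therefore split blood from several pigs between chilled CPDA and warm heparin, read it at 0, 24, 48 and 72 hours, and measure on site if neither stays close to fresh.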